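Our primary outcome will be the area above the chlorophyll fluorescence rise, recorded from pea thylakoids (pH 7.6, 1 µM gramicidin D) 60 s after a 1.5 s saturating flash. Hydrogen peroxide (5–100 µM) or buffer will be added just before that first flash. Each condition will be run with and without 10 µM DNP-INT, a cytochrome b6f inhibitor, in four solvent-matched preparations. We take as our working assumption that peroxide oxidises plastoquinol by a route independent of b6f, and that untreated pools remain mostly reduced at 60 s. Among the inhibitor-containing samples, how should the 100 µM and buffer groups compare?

The area above the rise measures the electron acceptors available to photosystem II, chiefly oxidised plastoquinone. The first flash reduces the pool, so any extra oxidation during the next 60 s enlarges the area.

A misleading result with normal-looking controls could arise if peroxide damaged photosystem II, slowing the rise without oxidising plastoquinol, since buffer and solvent controls would not reveal this. However, 100 µM for about a minute is mild, and substantial damage is unlikely. Alternatively, residual catalase could remove the peroxide and hide its effect, but it would have to consume most of the dose within seconds, which is unlikely in washed, dilute thylakoids.

Incomplete inhibition by DNP-INT would allow some electron flow through b6f, but both groups share that leak. It would weaken a claim of b6f independence without being likely to reverse this comparison. Gramicidin also minimises quenching caused by the proton gradient.

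On the stated assumptions, the 100 µM peroxide group should show a larger area than the buffer group despite DNP-INT. The buffer pool remains mostly reduced and gives a rapid rise, while peroxide bypasses the block and reoxidises part of the pool, giving a slower one.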